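Dear student,

Whatever shares a marker gets selected along with your target, and its behaviour enters your results. Consider mice given a drug-triggered receptor throughout the Piezo2 lineage in order to study colon sensation. Females can develop severe breathing trouble on dosing, probably because nerves serving the lungs are switched on too.

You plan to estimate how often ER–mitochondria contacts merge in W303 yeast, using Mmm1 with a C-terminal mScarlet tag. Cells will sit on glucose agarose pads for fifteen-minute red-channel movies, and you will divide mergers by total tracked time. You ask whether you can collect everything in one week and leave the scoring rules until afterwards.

Your tag chooses foci as Piezo2 chooses nerves, and it also reaches beyond your purpose, though its reason is unknown. Expect about a quarter of cells to contain Mmm1 foci with neither a mitochondrion nor detectable ERMES partners. They would add tracked time, and perhaps mergers, so your rate could err either way. No later rule based on brightness or lifetime is known to remove them.

Before booking that week, therefore, build a strain with a matrix marker and endogenously tagged Mdm12 or Mdm34. At the least, add the matrix marker to your present strain. Record both channels at 0.2–0.3 µm steps, and retain only tracks that stay beside mitochondria. Accept a merger when it is visible within one plane, with a minute apart beforehand and a minute together afterwards.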